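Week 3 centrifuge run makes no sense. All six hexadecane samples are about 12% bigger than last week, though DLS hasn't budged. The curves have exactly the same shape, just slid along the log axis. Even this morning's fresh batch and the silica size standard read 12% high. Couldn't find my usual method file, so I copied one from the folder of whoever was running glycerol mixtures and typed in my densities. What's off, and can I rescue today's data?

My best bet is that the copied method still contains the glycerol user's viscosity. Calculated diameter scales with the square root of viscosity, so a value about 25% too high makes everything 12% bigger without changing the curve shape. The shifted silica standard and steady DLS say your emulsions are fine, and the data should be recoverable.

1. Compare today's method with the settings stored in last week's results. Water is 0.89 mPa s at 25 °C and 1.00 at 20 °C, so look for roughly 1.12 or 1.25.
2. If viscosity matches, check the other inherited settings, particularly detector position, speed and any calibration values. A droplet density typo wouldn't explain the silica.
3. If everything matches, check the actual temperature and fluid. Water would need to be about 10 °C warmer than assumed to do this.

Keep the originals, correct the setting and reanalyse. If the software won't allow that, multiply each diameter by the square root of the correct viscosity divided by the entered one, about 0.89. If the cause stays hidden, scale provisionally to the silica, then rerun it and one emulsion with a rebuilt method.

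Check the inherited refractive index and absorption values too, since they affect volume weighting. Then save your own method and run the standard first each session.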